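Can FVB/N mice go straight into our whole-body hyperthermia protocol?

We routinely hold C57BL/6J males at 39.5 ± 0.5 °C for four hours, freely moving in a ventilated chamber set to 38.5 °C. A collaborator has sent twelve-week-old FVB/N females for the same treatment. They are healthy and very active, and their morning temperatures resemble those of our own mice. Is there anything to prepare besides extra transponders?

Readings like yours arise from a balance between the heat a mouse makes and the heat it sheds. Once these are equal, body temperature = chamber temperature + a gap. Your C57BL/6J have a gap of about 1 °C, which is why 38.5 °C works.

Another strain's gap can be several times larger. For C58/J it is around 6 °C, so 33.5 °C is enough, and your setting drives them beyond 40 °C. They actually rest cooler than C57BL/6J, so your morning measurements cannot settle the matter. I cannot give you an FVB/N value. The evidence covers few strains, and your animals also differ in sex and age. Measure it this way, with limits approved by your veterinarian:

1. Chip two or three of the females at least three days beforehand.
2. Begin near 33.5 °C. This is the crucial choice, because starting too cool only costs time, whereas even 37.5 °C could overheat them.
3. Take readings five minutes apart until they flatten, and no more than twenty minutes apart thereafter.
4. If they flatten below target, add 0.5–1 °C and wait again. Do not calculate one big jump, since the gap can change with the setting.
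5. Back off when the warmest female gets close to 40 °C. At 40.5 °C, or at any sign of distress, remove and cool her.
6. Adopt the setting once every animal remains in range for the full four hours. An average can hide one hot mouse.

During sessions, maintain roughly 30% humidity and inject 0.5 ml of saline at the start, midpoint and end, in unheated controls too. Finish with twenty-minute stages at 32 °C, 28 °C, 23 °C and room temperature, because sudden cooling risks hypothermia. Delay any behavioural tests until baseline temperature has returned and the grooming burst is over. When you publish, state the setting each strain needed.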